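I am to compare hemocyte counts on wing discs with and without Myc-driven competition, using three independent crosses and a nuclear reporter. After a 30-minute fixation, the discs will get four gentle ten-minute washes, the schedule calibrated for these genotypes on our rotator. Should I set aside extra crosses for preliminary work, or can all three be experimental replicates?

I will be counting only what survives a cleanup. Such steps favour some parts of a sample over others, much as genome phasing software can discard sequence ends that fail to align and make two parental copies look too alike.

To mislead me, the washing would have to be too slight, leaving a variable crowd of loose hemocytes, or too rough, removing even the recruited ones, which probably grip harder. Either can hide recruitment. Labs report mixed results, so an unfamiliar protocol needs checking with a wash series.

Ours, however, is already calibrated for these flies and this equipment, and greater loss from controls is the intended signal. All three crosses can be replicates. I will keep the four washes and report wash-resistant hemocytes per disc, stating wash number, duration and agitation.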